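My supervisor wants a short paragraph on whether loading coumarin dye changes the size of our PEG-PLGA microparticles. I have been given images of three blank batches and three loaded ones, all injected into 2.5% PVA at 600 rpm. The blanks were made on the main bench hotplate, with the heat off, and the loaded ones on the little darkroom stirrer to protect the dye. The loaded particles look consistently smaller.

These particles form as the stirred bath tears the polymer stream into droplets, so their size reflects the machine as well as the recipe. Two models reading 600 rpm might give diameters a third apart. Consistent batches would simply repeat that offset, and calculating an improbable speed error would not exclude it. The evidence is too slight to predict our pair, so I will make three blank batches on the darkroom stirrer, with the same beaker, bar and needle, and compare batch means there. Until then, my paragraph says dye and stirrer both changed.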